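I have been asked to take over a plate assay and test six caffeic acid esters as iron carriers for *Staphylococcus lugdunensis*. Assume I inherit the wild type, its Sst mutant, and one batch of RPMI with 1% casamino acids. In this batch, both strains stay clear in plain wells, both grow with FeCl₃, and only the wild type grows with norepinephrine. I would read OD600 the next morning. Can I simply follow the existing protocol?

Growth readings in this assay arise from whatever iron the cells can reach, whether or not my compound delivered it. In serum-free RPMI with casamino acids, the wild type can get enough through Sst to grow with no added ligand while the mutant often stalls. When that happens, a compound's benefit can be hidden, or an existing difference can be mistaken for its effect, and iron has to be restricted further.

My batch, however, leaves the wild type unable to grow in plain wells. That is exactly the baseline I need. Growth with FeCl₃ shows that both strains are healthy, and the norepinephrine response shows that the assay detects uptake through Sst. Adding serum or dropping the casamino acids would gain me nothing.

I will follow the protocol as written with this batch, including its usual control wells. For each strain I will take the OD with ester minus the OD without it, and list the esters that raise only the wild type as Sst-dependent iron carriers.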